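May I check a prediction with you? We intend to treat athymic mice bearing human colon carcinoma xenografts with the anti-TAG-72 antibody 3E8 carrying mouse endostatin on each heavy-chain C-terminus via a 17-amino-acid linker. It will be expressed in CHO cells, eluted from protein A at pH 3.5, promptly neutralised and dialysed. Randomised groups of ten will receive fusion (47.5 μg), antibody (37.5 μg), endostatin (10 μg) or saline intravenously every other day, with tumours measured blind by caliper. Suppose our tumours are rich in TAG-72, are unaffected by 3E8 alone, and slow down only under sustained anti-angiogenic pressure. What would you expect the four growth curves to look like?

Your doses are well matched: each fusion injection supplies about 0.25 nmol of antibody and 0.5 nmol of endostatin, the same as the respective controls. The comparison therefore turns on exposure. Free endostatin, at about 20 kDa, clears within hours, so roughly 0.5 mg/kg every other day leaves long gaps. The fusion escapes renal filtration and should be retained in TAG-72-rich tumours.

I did wonder whether the antibody could obstruct or misfold endostatin. However, endostatin is a compact, independently folding domain that naturally sits at the C-terminus of the much larger collagen XVIII. Your design preserves that orientation, 17 residues provide reasonable clearance, and CHO secretion supports its two disulfides. It would have to lose most of its activity to cancel the exposure advantage, which seems unlikely.

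The handling step with a plausible side effect is the pH 3.5 elution. It can protonate the histidines holding endostatin's N-terminal zinc, and dialysis could then remove released metal. But the disulfide-bonded core should tolerate brief acid exposure, neutralising before dialysis allows rebinding, and plasma provides exchangeable zinc, so lasting inactivation is unlikely. Protein A itself binds the Fc, prompt neutralisation limits aggregation, and saline should do nothing to either domain. Repeated injection into athymic mice should also provoke little antibody against the construct.

I would expect the saline and 3E8 curves to rise fastest and essentially overlap, with free endostatin tracking them or falling only slightly below. The fusion curve should separate progressively, probably over roughly one to two weeks, and finish clearly lowest. Expect slower growth rather than tumour disappearance, since you are restricting new vessels rather than directly killing the carcinoma cells.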